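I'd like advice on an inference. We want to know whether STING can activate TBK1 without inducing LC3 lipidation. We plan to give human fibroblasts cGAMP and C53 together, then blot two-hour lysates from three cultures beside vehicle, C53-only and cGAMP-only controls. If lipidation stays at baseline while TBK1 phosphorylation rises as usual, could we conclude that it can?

Using one inhibitor to split a response calls for some thought, because its effects on neighbouring processes are easily mistaken for effects on its known target. C53 given with agonist can both close STING's proton pore and keep the protein in pre-Golgi puncta that still signal to TBK1. Findings on this are mixed, so anyone attributing lost lipidation to the pore should check trafficking by imaging and add C53 after Golgi arrival, before lipidation.

That mistake, however, requires a claim about why lipidation disappeared. You ask only whether phosphorylation can occur without it. Your STING may well be trapped, and the answer would be the same.

Go ahead with simultaneous addition and your planned controls. If the blots come out that way, report that TBK1 activation is separable from induced LC3 lipidation.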